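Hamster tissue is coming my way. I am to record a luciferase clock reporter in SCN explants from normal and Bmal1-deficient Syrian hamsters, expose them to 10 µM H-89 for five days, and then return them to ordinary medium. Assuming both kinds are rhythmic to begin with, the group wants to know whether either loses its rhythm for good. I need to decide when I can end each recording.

I can't let the normal slices set my stopping point. In mouse SCN after chronic H-89, wild-type rhythms return immediately on washout, while Bmal1−/− rhythms usually need a second washout. That is a qualitative finding without recovery percentages. Whether hamsters share it is unsettled, so I'll allow for a delay without counting on a restart. An extra dish costs little compared with wrongly declaring a clock lost. I'll move any flat mutant into fresh drug-free medium again, trying five days after the first change, and record another week before scoring it.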